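A biochemist who mutates one RNA-binding domain usually assumes that the drop in affinity measures what that domain supplied. With the protein TRBP, however, the mutant also forms larger assemblies, possibly through domains that now have no RNA to hold. The two affinities then probably describe different kinds of complex.

In general, the gap between a normal protein and a mutant includes both what the mutant has lost and anything that it has started doing.

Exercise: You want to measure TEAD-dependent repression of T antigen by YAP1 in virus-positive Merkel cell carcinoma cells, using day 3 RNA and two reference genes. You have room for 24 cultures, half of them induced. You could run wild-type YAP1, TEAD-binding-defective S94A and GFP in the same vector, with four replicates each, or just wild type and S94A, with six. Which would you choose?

Solution: The second design credits the entire gap to the lost interaction. TEAD corresponds to the RNA, and S94A to the TRBP mutant, whose other surfaces remain usable. This doesn't imply that S94A forms assemblies, only that it might act independently.

It can. TEAD-binding-defective YAP1 can increase T antigen expression, by an unknown route, while wild type roughly halves the transcripts. With an illustrative 1.4-fold increase, you would report 2.8-fold repression for a true twofold effect. Extra replicates would only make the wrong number more precise.

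Choose the design with GFP. Calculate L = log2(induced/uninduced), then W = L(wild type) − L(GFP) and M = L(S94A) − L(GFP). Test both two-sided, since the increase is documented mainly in one line. Negative W with zero or positive M supports TEAD-dependent repression, whose size is given by W.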